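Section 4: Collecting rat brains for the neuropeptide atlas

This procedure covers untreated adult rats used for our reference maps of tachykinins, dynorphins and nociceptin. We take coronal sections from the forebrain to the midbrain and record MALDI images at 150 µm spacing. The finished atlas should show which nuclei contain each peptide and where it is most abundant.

1. Preheat the conductive stabilizer to 95 °C. Heat disables peptidases permanently, whereas even prompt snap-freezing lets them survive and can leave nociceptin undetectable.
2. Start treating the intact, unfrozen brain within 60 seconds of decapitation, because breakdown is already under way.
3. Run the entire structure-preserving program so that deep nuclei are protected. Many peptide signals should double or better.
4. Freeze last, and store at −80 °C, since the enzymes can no longer restart at thaw-mounting.
5. Keep slightly flattened or pitted specimens, as they still map well at this spacing.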